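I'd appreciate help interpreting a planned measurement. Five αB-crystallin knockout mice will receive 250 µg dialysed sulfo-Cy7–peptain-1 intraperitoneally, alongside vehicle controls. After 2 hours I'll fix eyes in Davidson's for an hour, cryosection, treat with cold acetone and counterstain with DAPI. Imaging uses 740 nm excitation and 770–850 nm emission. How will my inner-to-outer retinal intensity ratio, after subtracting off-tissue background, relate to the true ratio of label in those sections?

Let's imagine the ratio came out wrong while the vehicle sections looked dark, and work backwards. We would need something that changes the brightness of the dye between layers, because sections without dye cannot reveal that. Self-quenching is one candidate. Our dose is roughly 80 nmol, or a few micromolar if spread through the whole mouse, and the retina probably sees far less. Quenching would need dye molecules packed within nanometres of each other, which is unlikely for much of this soluble label. Local environment can also alter cyanine brightness, but after fixation, acetone and mounting, the layers share much the same medium. Thin sections absorb very little near-infrared light, so we expect only small differences.

We might next suspect that Davidson's or acetone removed or moved some peptide. That could matter for inferring its distribution in the living eye. However, we are asking about label in the finished sections, so any such loss changes the true and measured ratios together.

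Finally, we have the background subtraction. An off-tissue region removes camera offset and stray light but leaves tissue autofluorescence, which would distort the ratio if it were a sizeable fraction of either signal. At 740 nm excitation, fixed neural retina has very little, and DAPI contributes essentially nothing. The exception is melanin in the pigment epithelium and choroid, which does fluoresce here if the mice are pigmented. That would inflate an outer region drawn to include it, but it is anatomically separate and would show in our vehicle sections.

So we should expect the measured ratio to approximate the true ratio of label in those sections, with no major systematic bias. We should keep the outer region within neural retina, clear of the pigment epithelium, use unsaturated, evenly illuminated images, and check that both regions sit well above their vehicle counterparts.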